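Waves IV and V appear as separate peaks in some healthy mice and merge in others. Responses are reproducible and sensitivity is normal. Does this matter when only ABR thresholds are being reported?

No, it doesn't matter for thresholds. Waves IV and V commonly merge in healthy mice, because small differences in electrode position, anatomy, temperature and anesthetic depth change how they overlap. Threshold is the lowest level that gives a reproducible response, however many peaks you can resolve, so keep applying the same criterion to every animal. If you use automated scoring, just check that it doesn't require five separate peaks.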